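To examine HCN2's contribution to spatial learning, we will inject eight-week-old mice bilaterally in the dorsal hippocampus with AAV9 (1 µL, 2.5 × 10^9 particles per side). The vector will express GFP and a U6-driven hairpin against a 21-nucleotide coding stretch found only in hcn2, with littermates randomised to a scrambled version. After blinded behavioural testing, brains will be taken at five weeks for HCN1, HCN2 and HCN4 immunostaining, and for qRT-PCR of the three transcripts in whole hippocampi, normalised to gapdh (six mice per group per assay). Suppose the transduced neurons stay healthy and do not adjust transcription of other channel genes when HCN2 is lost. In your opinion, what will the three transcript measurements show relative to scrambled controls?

Since the three genes are related, the first thing I would consider is whether your hairpin could also silence hcn1 or hcn4. Efficient cleavage needs extensive pairing, especially through the seed and centre of the guide, and your target is unique to hcn2. A near-identical stretch in a paralogue could still matter, so a quick alignment is sensible, but family resemblance alone is insufficient. Seed-only repression is usually modest and acts mainly through 3′ untranslated regions, which are poorly conserved between paralogues. It would also have to be strong in transduced cells to show up in whole tissue. I think that is unlikely.

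Dilution matters more for the size of the result. You are injecting dorsally but extracting the whole hippocampus, including largely untransduced ventral tissue and oligodendrocytes, which also express hcn2. As a rough illustration, 70–80% knock-down in cells supplying 30–50% of the transcript gives a total fall of about 20–40%. That shrinks the effect without changing its direction or selectivity.

With healthy neurons and no compensatory transcription, I expect hcn2 mRNA to be lower than in scrambled controls, probably by roughly a fifth to a half depending on spread and hairpin potency, while hcn1 and hcn4 remain essentially unchanged. The bulk hcn2 figure will understate knock-down in transduced neurons, so read it alongside the HCN2 staining in GFP-positive regions.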